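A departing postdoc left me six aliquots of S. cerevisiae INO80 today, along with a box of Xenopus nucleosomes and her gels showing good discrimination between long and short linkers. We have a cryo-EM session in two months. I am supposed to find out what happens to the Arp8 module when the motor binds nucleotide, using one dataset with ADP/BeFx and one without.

Using her box would save weeks, but I could end up with two indistinguishable maps. Frog histones suppress the very transition I am after in this yeast enzyme. Her gels cannot warn me, because linker discrimination appears either way.

My first month therefore goes to yeast H2A, H2B and H3, refolded with frog H4, which is a validated replacement.

One aliquot will pay for a rate check of her octamer against mine: same 80 bp linker DNA, 40 nM INO80, 10 nM nucleosomes, and 10°C to make the reaction slow enough to follow. I'll extract the rate k using y = p + (y0 − p)exp(−kt), taking y0 as the fraction shifted initially and p as the plateau. Mine should be faster by a factor of several tens.

Both datasets will use my nucleosomes. I'll sort the merged particles, recover their sample labels, and inspect the nucleotide pocket, lobes and DNA ends. I must resist selecting only for crisp Arp8 density, which could throw away the activated state. If that density weakens, I'll describe mobility as an inference.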